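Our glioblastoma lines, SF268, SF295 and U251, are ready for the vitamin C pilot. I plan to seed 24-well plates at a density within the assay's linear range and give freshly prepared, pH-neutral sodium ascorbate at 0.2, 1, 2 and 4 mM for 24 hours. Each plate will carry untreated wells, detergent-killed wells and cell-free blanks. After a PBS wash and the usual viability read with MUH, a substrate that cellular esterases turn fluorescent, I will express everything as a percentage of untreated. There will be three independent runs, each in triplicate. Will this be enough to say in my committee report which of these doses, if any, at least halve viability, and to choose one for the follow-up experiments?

Ascorbate is a reducing agent, so it can create false signal in viability assays that depend on reducing a dye. MUH becomes fluorescent through ester hydrolysis, however, and your PBS wash removes nearly all the extracellular ascorbate before the substrate arrives. Treated and untreated wells will therefore be read in essentially the same solution, with the blanks and detergent-killed wells showing where the bottom of the scale lies.

The treated wells also receive extra sodium and solute. At your highest dose, 4 mM sodium ascorbate adds about 8 milliosmoles per litre to medium containing roughly 300, a change of under 3%. That is far too little to halve viability, and using a fresh, neutral solution deals with acidity and stock decay.

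Ascorbate generates hydrogen peroxide in medium, and cells clear peroxide, so its potency depends on cell density and medium composition. That peroxide is the main way these doses kill, which makes it part of the effect you are measuring. Your conclusion will apply to your culture conditions, and those are the relevant ones for choosing a follow-up dose. The wash may remove more cells from damaged wells, but detached cells are mostly dead or dying, so their loss belongs in the result. Slower growth can contribute too, as it does whenever viability is expressed as a percentage of untreated.

As for precision, working within the linear range means that half the signal corresponds reasonably to half the viable cells. Three independent runs in triplicate should distinguish a clear halving from little effect, and a borderline dose will be evident from the spread. Four doses would give only a rough midpoint for a response curve, but you are asking which of the tested doses cross a threshold, and finding that none does would still answer that.

This should be enough for both your committee report and your choice of dose, and I am confident in recommending that you run the pilot as it stands.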